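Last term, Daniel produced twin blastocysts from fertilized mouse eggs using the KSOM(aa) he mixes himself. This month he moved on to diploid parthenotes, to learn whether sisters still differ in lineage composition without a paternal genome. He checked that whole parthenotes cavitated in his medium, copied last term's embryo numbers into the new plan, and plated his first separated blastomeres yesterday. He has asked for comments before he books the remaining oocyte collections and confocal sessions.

The bookings should wait. Daniel has shown that his medium tolerates splitting and parthenogenesis separately, but embryos subjected to both can mostly fail in KSOM(aa). His copied numbers could leave him with almost nothing to image.

The most useful change is to start with SAGE 1-Step, a single-step human IVF medium, and compare media on parthenote halves. He should proceed as follows.

1. Assign around 25 split parthenotes each to SAGE 1-Step and at least one alternative, such as G-TL or Global, sharing every activation batch among them. His KSOM(aa) can be an extra arm. Carry whole parthenotes and, preferably, fertilized twins alongside.

2. Separate the cells no later than five hours after cleavage. Give each its own round-bottomed well of a 96-well plate, holding 75 µL. Incubate for 72 hours at 37°C with 6% CO₂ in air, with no oil overlay or feeding.

3. For every medium, list the pairs that produce two blastocysts, one or neither. If parthenote halves alone do badly, suspect the medium ahead of his technique, however healthy they looked at plating.

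4. Book N/(a × s × q × r) oocytes for N usable pairs. The terms are the share of oocytes becoming diploid 2-cell embryos (a), of pairs surviving the split (s), of those forming two blastocysts (q), and of those recovered through imaging (r). Use a lower confidence bound for q.

5. Count NANOG, SOX17 and CDX2 cells for epiblast, primitive endoderm and trophectoderm, and divide the larger sister's count by the smaller. Ratios near two for epiblast and one for trophectoderm are expected even in good culture. Small counts inflate ratios, so compare them with random binomial partitioning and list zeros separately.

The failure is unexplained and comes from one laboratory. Commercial KSOM(aa), low oxygen, microdrops and strains other than B6C3F1 remain untested, so Daniel's own pilot should settle the choice.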